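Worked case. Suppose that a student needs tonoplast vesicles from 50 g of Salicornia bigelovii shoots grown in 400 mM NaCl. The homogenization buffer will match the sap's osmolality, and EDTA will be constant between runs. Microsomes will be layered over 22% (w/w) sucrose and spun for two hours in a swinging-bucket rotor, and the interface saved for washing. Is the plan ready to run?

One figure in this plan comes from experience with different material, yet determines what is kept. An inherited constant treats the composition of its source as universal. In molecular simulation, similarly, a charge adjustment tuned for small alcohols transfers poorly to glucose, weakening its hydrogen bonds at every hydroxyl.

Here the constant is 22%, which supports only membranes lighter than about 1.09 g/mL. The limited evidence for these shoots places tonoplast near 1.11–1.13 g/mL, equivalent to 26–31% sucrose. The student might obtain a clean-looking band while discarding most of the product.

The plan needs revising, because the lightest band is not always where tonoplast collects. First run a continuous 20–45% gradient for about 14 hours at 100,000 × g and 4°C. Measure twelve fractions by refractometry, and blot for V-ATPase alongside plasma membrane and thylakoid markers. Then replace the cushion with two layers, just lighter and just denser than the V-ATPase peak, and harvest between them.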